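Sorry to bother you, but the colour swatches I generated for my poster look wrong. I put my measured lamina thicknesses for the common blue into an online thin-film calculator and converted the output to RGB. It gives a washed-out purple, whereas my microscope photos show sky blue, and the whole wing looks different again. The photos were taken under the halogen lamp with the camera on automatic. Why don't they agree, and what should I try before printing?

Most likely the calculator is modelling only part of the scale. If your common blue is Polyommatus icarus, much of its blue comes from perforated layers inside the scale, often called a pepper-pot structure. A single lamina can therefore give a washed-out purple even when your thicknesses are right. Your photos aren't a reliable standard either, so I'd work through these in order.

1. Check which side you photographed. The lamina calculation is best compared with the underside of a single scale, so flip one over. If it looks closer to your swatch, the missing structure is the explanation, and predicting the top would need a model with porous layers.
2. Take the camera off automatic. Halogen light is yellowish, and automatic white balance shifts with whatever is in the frame. Set a custom balance on white PTFE or a neutral grey card under the same lamp, fix the exposure so that no channel clips, and shoot RAW if possible.
3. Check the calculation. Use air on both sides and an index of 1.56, since many calculators assume a substrate. Convert the full spectrum through CIE XYZ to sRGB with D65 illumination and gamma correction. A flat spectrum should come out neutral grey. Also try 15 nm either side of your thickness, which can be enough to turn purple into blue. If the underside is still bluer than the swatch, try adding 20 to 25 nm, since a single lamina can reflect as though thicker than its section. That doesn't hold on every setup and may not apply to your species, so check against an underside spectrum before adopting it.

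The whole wing should look different, because it combines overlapping, tilted scales with pigment and scattering, and its colour varies with the lighting angle.

If you can get a spectrometer, measure both sides of a scale and run those spectra through the same conversion, which takes the camera out of the comparison. If time is short, keep the swatch, label it "ideal thin-film colour of lower lamina alone" and show it beside the corrected photo, noting any brightness scaling. Don't adjust the hue to match. Get a small proof from the poster printer first, because blues often drift towards purple in CMYK.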